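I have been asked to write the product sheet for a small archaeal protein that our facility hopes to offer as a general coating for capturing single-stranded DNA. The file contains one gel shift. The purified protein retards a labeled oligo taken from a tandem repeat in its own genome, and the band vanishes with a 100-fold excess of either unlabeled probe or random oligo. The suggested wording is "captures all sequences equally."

I can't promise "equally" from this gel. At that excess, even DNA that binds ten times more weakly can remove about 90% of the signal, so a selective protein could give the same picture. Its favorite target might also be the complementary strand, which nobody tested. I'll order each repeat strand, the duplex, and scrambles of matching length and composition. Then I'll titrate protein over each by surface plasmon resonance and compare apparent dissociation constants. Meanwhile, the sheet will say that the protein binds DNA and its sequence preference is undetermined.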